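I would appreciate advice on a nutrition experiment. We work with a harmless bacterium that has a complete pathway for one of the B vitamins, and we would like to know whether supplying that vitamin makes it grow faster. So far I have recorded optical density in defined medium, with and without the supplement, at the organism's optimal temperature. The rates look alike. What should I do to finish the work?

All your measurements come from the optimal temperature, where the benefit of a vitamin that cells can make may vanish. An expensive pathway does not necessarily limit growth, but it may do so when conditions change.

Make your next experiment a pilot of both treatments below, at and above the optimum. With biotin and Staphylococcus aureus, 30°C is a better choice than 37°C, but your organism and vitamin may respond elsewhere. Results vary among labs, so let the pilot establish whether this applies to you.

Use medium free of the vitamin, and wash and heavily dilute the inoculum. If you have a synthesis mutant, confirm that it grows only with supplementation. Plan around the slowest culture, using time = lag + doubling time × log2(target OD/starting OD).

Take the slope of ln(blank-corrected OD) against time in each exponential phase, and divide ln2 by it to obtain the doubling time. Compare treatments within each temperature, repeat any difference independently, and limit your conclusion to the temperatures and medium you tested.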